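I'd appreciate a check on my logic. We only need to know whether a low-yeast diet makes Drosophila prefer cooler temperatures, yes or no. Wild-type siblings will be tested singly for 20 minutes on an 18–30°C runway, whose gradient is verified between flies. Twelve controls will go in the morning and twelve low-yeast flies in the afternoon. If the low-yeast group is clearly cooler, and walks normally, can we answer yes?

A wandering gradient would be most people's first doubt, but you verify it between flies.

The other thing I notice is a slow series of measurements on a trait that changes by the hour, which can manufacture a difference between early and late groups. Flies prefer more warmth as the light period goes on. That is why three-minute trials are useful: single flies have settled by then, and a whole set fits into two hours.

To mislead you, though, the drift would have to favor your conclusion. Your controls go first, and testing them in the afternoon would only make them warmer, widening the gap. A cooler low-yeast group would therefore have appeared despite the timetable. Since you need only the direction, that result would justify a yes. Run the 20-minute trials as planned.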